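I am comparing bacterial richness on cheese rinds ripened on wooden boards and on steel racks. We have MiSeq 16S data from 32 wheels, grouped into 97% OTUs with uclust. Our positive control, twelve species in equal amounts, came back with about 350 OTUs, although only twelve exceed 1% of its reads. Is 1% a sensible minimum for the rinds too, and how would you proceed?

A 1% minimum would erase genuine rare rind bacteria. Your control tolerates it because all its members are abundant. Start by dropping OTUs below 0.005% of the whole table's reads, and examine what each rind retains at neighbouring cutoffs, going lower if credible, locally abundant OTUs disappear.

If the control stays several-fold too rich, look for chimeras (mosaics of its members) and contamination (matches to rind libraries). Then rerun everything with UPARSE, mothur or a denoiser. These usually leave far fewer false OTUs than uclust, which can leave hundreds.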